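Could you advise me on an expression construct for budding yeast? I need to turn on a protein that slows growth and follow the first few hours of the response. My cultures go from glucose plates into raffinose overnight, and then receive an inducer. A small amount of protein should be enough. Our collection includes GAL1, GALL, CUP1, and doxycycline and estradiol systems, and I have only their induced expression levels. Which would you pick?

I would begin with one integrated copy of full-length GAL1. Induced levels cannot tell you how much protein accumulates overnight. GALL gives about a fiftieth of GAL1's induced output, yet it is leakier in raffinose. Without glucose repression, silence depends on Gal80, which needs two adjacent Gal4 sites for complete inhibition. GALL has lost one, which is the probable cause. The copper, doxycycline and estradiol systems tend to leak more still, although rankings can shift with strain and construct.

To check yours, put each candidate in front of the same degron-free fluorescent protein and verify single-copy integration. Read steady-state fluorescence in each pre-induction medium, above all raffinose, and subtract reporter-free cells grown alongside. Divide by the similarly corrected signal of fully induced GAL1. Use a destabilized reporter only for following induction and shutoff, since it conceals faint basal expression.

Take the tightest candidate that responds quickly, strongly and evenly enough. If GAL1 makes too much, try a briefer pulse or destabilize your protein. Finally, confirm that the finished strain grows normally in raffinose without inducer.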